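Why would fat in a dish care when it was collected? I read that angiotensin II lowers a fat-processing enzyme's mRNA in visceral fat taken from fed rats at midday, but apparently not in fat taken at dawn or after fasting. A relay protein is probably scarce then. So tissue keeps its past, however uniform the assay.

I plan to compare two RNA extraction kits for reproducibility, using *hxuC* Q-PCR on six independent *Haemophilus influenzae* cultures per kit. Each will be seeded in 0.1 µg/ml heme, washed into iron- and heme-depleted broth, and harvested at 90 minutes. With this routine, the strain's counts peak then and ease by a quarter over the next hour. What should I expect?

My material will have been on short rations before the test starts, and such states outlive their causes. The seed flask is my fasted rat. The particular symptom in this bacterium is scatter, which I could easily blame on a kit.

I should expect that the RNA may already be too erratic for Q-PCR at the peak, probably because heme reserves dwindle before viability does. That gentle decline can't tell me how erratic, but it undermines my 90-minute harvest. I'll reseed at about 2 µg/ml heme and count half-hourly to 150 minutes. Only once viability holds and independent cultures give repeatable transcript yields will I divide each culture between the kits.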